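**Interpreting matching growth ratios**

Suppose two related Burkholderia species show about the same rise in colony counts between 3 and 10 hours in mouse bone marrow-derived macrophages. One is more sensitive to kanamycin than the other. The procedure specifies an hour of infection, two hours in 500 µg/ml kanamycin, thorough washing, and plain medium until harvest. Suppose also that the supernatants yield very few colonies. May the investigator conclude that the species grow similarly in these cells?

The conclusion is sound. Unequal sensitivity becomes a concern in this comparison when kanamycin remains in the wells after the kill step. At 20 µg/ml for seven hours, a dose with little effect in medium alone, it diminishes recovery of both species from these macrophages and casts the more sensitive one as the poorer survivor. Uptake of the drug by the host cells is the probable cause.

Here, however, the kanamycin is washed away at 3 hours, and the whole interval over which growth is measured passes in plain medium. The drug-dependent gap is absent under these conditions, and similar multiplication is the expected result. The sparse supernatant counts also indicate that bacteria growing free in the medium contribute little.

The usual analysis therefore applies, with no adjustment for sensitivity and no extra antibiotic arm. Divide each species' 10-hour count by its own 3-hour count, present the ratios with their variation among replicates, and report that the two species multiply similarly over this period.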